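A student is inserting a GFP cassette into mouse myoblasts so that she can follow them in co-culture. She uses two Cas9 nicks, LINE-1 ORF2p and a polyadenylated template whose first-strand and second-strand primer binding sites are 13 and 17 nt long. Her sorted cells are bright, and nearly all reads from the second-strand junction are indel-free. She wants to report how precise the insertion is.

**Do her data establish precision?**

No. She must sequence the first-strand junction separately and divide its indel-free reads by all its quality-passing reads. Only about half may be clean, even in fluorescent cells.

**Why would that end be worse?**

ORF2p favors poly(A) and extends mismatched primers, so copying can apparently begin on the tail despite a perfectly matched binding site.

**What should she change?**

She should try both sites near 30 nt, which may give roughly 80% clean reads at similar efficiency, whereas 50 nt can reduce insertion. Evidence is limited, so she should resequence both junctions.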